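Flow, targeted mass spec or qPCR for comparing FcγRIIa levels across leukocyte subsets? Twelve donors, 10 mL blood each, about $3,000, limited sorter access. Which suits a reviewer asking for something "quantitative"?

Choose bead-calibrated flow. It gives surface protein per cell for every subset without sorting. Both alternatives need purified cells, qPCR measures only transcript, and mass spec would probably exceed your budget.

Stain 100 µL of fresh, washed whole blood with lineage markers and saturating IV.3-PE, then lyse. IV.3 is more selective than pan-CD32 clones, but at saturation it can bind IIb, inflating B cell and basophil counts. Pre-block each sample with Human TruStain FcX and unlabelled aglycosylated 2B6 (10 µg/mL, 15 minutes on ice, left in). Their effects can vary, so test with and without each: B cells should end up near background, with monocytes unchanged.

Run Quantibrite PE beads at identical settings, and subtract each subset's FMO. Use a 1:1 PE conjugate, or anti-mouse capture beads if you can't get one. Reagents should cost roughly $1,500 to $2,500, plus the blockers.

Report antibodies bound per cell for each donor, and show the reviewer your saturation and calibration curves. Mass spec is better only if they want total protein or antibody-independent confirmation, so freeze spare cells in case.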